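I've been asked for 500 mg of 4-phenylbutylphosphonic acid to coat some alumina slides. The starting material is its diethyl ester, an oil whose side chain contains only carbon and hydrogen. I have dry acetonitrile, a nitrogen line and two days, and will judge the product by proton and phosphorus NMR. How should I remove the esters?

Bromotrimethylsilane is the usual choice, though it leaves the product sitting with a reactive by-product. Pieces cut from one site can attach at another, giving a close relative that gets bottled as the real thing. Here the piece is ethyl bromide. When a Boc-protected amine is unmasked in the same pot, it can be ethylated even at room temperature without base, which is the reason for adding thiol silica and triethylamine to those reactions.

That requires a nucleophile, however, and my phenylbutyl chain offers none. The phosphonate itself stays silylated until the volatiles are gone, so ethyl bromide has nothing to attack.

I'll use plain bromotrimethylsilane in excess, in dry acetonitrile under nitrogen at room temperature. Once both esters are cleaved, I'll evaporate, stir in aqueous methanol for an hour, and dry the acid.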